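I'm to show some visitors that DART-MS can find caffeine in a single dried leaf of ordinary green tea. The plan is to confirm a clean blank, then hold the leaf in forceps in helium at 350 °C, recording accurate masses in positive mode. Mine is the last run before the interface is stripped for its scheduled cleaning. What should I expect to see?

Confusion with room-air ions is the obvious concern, but the blank and accurate mass cover that.

I do notice that I'm putting something brittle in a hot stream aimed at the instrument. Bare leaves can scorch and shed, and fragments caught in the inlet lend their signal to later samples. For that to mislead anyone, though, there has to be a later sample. I have one leaf, with a blank before it and a cleaning after it. It may well drop a few crumbs, but any caffeine from them is still that leaf's caffeine.

Forceps will do. I expect a clear peak for protonated caffeine near m/z 195.088 within seconds, and perhaps a browned leaf edge.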